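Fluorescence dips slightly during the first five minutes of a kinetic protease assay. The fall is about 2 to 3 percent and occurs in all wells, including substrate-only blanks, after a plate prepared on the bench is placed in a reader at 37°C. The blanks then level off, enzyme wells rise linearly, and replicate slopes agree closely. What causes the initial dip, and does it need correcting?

The dip is almost certainly the plate warming from room temperature to 37°C, and it needs no correction beyond leaving those first minutes out of the fit. Many fluorophores emit less as they warm, because more of their excitation energy is lost as heat. If the buffer is Tris, its pH also falls with warming, which further dims pH-sensitive dyes such as fluorescein. A small fall that appears in the blanks and then stops is just what you would expect, whereas photobleaching would continue as you kept reading.

Fit the slopes from the point where the blanks flatten, probably five to ten minutes in, using the same window for every well, and subtract the mean blank slope as usual. Blank subtraction alone doesn't make the early points usable, because the enzyme is also speeding up as it warms. With linear traces and closely agreeing replicates, the data you already have are fine.

If you ever need those first minutes, for a fast reaction or the onset of inhibition, warm the covered plate for 10 to 15 minutes at 37°C and start the reaction with a small volume of prewarmed substrate. Otherwise, carry on as you are.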